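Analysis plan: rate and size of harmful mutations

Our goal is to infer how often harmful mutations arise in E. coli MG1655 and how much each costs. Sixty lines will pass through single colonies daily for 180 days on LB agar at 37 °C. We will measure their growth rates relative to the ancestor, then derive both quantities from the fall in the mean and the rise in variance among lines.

Both estimates depend on how cells are taken from each colony. In this system, repeated center picks produce slower-growing lines with better heat and ethanol survival than edge picks, despite single-cell bottlenecks. The differences survive freezing and regrowth, so they would carry into our assays and calculations. We will therefore propagate from whole, mixed colonies.

1. We will found every line from one colony and freeze that ancestor.
2. Each plate will be marked before spreading, and the colony nearest the mark will be chosen.
3. Harvest will always be at 24 h. Between 8 and 24 h, lines transferred from older colonies lose more growth rate per transfer on average, so a drifting schedule would alter the decline.
4. The entire colony will be resuspended in PBS, mixed well, diluted and plated for single colonies. This is the essential step, because it samples cells in proportion to their abundance.
5. Every 50 transfers, and at the end, stocks will be frozen in 25% glycerol at −80 °C.
6. Revived lines and the ancestor will be assayed together in replicate. We will calculate M, the decline in mean relative growth rate per transfer, and V, the increase in among-line variance per transfer after removing measurement variance.
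7. The Bateman–Mukai estimates will be M²/V for the minimum harmful mutation rate per genome per transfer, and V/M for the maximum mean effect. Because M is squared, the rate is especially sensitive to a sampling habit that shifts the decline.

We expect growth rates between those that edge and center picking would give. That does not establish an absence of bias, since even random whole-colony sampling over-represents beneficial mutations in simulations. We will report both values as estimates for randomly chosen, fully resuspended 24 h colonies, and use that procedure for all sixty lines from the first transfer.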